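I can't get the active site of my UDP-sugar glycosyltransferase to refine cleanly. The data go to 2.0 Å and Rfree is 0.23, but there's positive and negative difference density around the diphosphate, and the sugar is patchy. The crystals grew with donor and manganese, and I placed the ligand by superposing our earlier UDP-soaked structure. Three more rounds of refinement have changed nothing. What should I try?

I suspect the ligand is in the wrong conformation, inherited from the UDP structure. The diphosphate often sits differently once a sugar is attached, and refinement rarely escapes a wrong set of torsions. That would explain both the paired peaks and a sugar sitting out of density. The close second is donor hydrolysis, which is common during crystallization with manganese.

To tell them apart, delete the ligand and nearby waters, run simulated annealing and inspect the difference map before putting anything back. Calculate an anomalous difference map too, if you kept Friedel pairs separate, to check that manganese and a phosphate haven't been confused. Then build from scratch, starting with uridine and placing the phosphorus atoms in the two strongest remaining peaks. Typically each phosphate contributes one oxygen about 2.1 to 2.2 Å from the metal. Refine with UDP alone first.

If continuous density extends from the beta phosphate into a ring, build the intact donor there. Use a fresh AceDRG or Grade dictionary, and check the anomer and ring pucker with Privateer.

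If UDP refines cleanly with nothing substantial beyond it, the donor has probably hydrolyzed, so model UDP and waters. Weak but connected sugar density suggests a mixture, which you can model as donor and UDP alternatives with occupancies summing to one, allowing each its own diphosphate position. Keep that model only if the map clearly improves, since Rfree will barely register the change.

An intact but mobile sugar can look much like hydrolysis, particularly without acceptor or with the active site loop open. HPLC or LC-MS on washed crystals is the best test. If the donor is intact, leave the unsupported sugar atoms out and say so in the deposition.

Should you need new crystals, soak with 10 to 20 mM fresh donor and 5 mM manganese for a few minutes, including both in the cryoprotectant. If that still turns over, use a 2-deoxy-2-fluoro donor or a slow mutant.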